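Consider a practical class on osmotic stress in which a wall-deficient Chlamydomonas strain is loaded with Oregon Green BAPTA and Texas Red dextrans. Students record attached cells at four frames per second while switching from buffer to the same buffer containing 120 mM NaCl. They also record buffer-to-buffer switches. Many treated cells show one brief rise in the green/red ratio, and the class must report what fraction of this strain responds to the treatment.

Wall-deficient strains are a poor choice when the bath is suddenly made more dilute, because they may give no calcium spikes under conditions that excite walled cells. Here the switch adds salt and raises the osmolarity. Wall-deficient cells can respond readily to this treatment, typically with a single spike, so the strain suits the question and ordinary counting applies.

For each cell, divide the green signal by the red to obtain R, smooth it lightly, and fit a baseline, R₀. Score the cell as a responder if R/R₀ exceeds 1.03 for at least two consecutive frames after the switch. Measure the cell body alone, since flagella can spike independently. Apply the same rule over the same interval to the buffer-to-buffer recordings to see how often noise or flow produces an event.

Divide the number of responders by the number of cells recorded, and report that fraction with a binomial confidence interval beside the control fraction. State the strain and the salt concentration. The recordings already collected are sufficient for this purpose.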